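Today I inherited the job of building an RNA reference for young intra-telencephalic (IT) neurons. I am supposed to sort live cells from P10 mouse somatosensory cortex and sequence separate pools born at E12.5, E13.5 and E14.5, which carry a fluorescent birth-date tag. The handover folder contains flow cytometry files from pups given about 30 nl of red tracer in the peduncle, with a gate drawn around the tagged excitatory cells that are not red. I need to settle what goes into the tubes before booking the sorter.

A quick sort with that gate would give me an "earliest IT" profile from cells that may really be TLE4-positive layer 6 neurons of another class. Tiny peduncle injections mostly catch E13.5 births, leaving the non-callosal E12.5 cohort dark, so IT would falsely seem to come first. I need a positive gate. I will saturate the corpus callosum with fluorescent cholera toxin B at P5, before temporary IT axons disappear, then collect tagged, tracer-positive cells from the opposite cortex at P10. Deep labeling may be incomplete, so I will check fills in littermate sections and keep negative cells separate.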